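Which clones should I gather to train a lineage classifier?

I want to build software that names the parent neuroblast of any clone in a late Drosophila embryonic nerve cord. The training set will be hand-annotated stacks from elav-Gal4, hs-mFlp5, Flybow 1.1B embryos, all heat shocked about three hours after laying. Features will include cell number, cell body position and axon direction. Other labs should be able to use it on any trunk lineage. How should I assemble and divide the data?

The usual approach is to shock early, annotate whatever appears and hold out a random test set. Its flaw is that both sets will be nearly empty of six late-delaminating lineages: NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4. Your model could score well while failing on about a fifth of the classes. Embryos shocked at stage 11 fill those classes.

1. Run two cohorts, each from an hour of laying. After collection ends, allow 2.5 hours at 25°C for the first (stages 5–8) and 6 hours for the second (stage 11).
2. Give each a single 28-minute shock on sealed plates in 37°C water.
3. Keep the first for 16–18 hours at 14.5°C plus 5.5 hours at 25°C, and the second for 20 hours at 14.5°C plus 2 hours at 25°C. This is a practical schedule rather than a proven optimum.
4. Acquire live stacks at stages 16–17.
5. Annotate against DiI reference lineages by soma position and remaining projections, orienting with the default GFP. Flag doubtful gnathal and T1 clones, and accept that you may not identify NB5-5.
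6. Split by embryo, with both cohorts in each set, and report accuracy per lineage.

Don't require first-born cells as features, or treat counts as complete. Under either shock, early neuroblasts usually lack those cells, such as the TB neuron of NB1-2. NB2-4 clones lack their motorneuron too.

Why does this happen? The leading idea is that recombination occurs after a neuroblast leaves the neuroectoderm, often after it has divided once. That would account for both gaps, but it hasn't been demonstrated. The flipase might instead work during a delayed, limited interval and favor dividing cells. Comparing your cohorts won't distinguish these possibilities, and you don't need to, because the late shock supplies the six lineages either way. Collect both cohorts before you train.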